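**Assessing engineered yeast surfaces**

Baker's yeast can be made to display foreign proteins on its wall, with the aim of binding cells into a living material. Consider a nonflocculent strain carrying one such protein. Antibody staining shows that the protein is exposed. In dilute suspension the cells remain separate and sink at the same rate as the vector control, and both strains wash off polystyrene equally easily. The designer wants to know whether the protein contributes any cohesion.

Neither assay pressed these cells together, although they would be tightly packed in the material. Sedimentation reveals clumps formed through chance encounters, and washing reveals attachment to plastic. Cohesion that needs sustained contact may appear in neither.

To look for it, centrifuge equal volumes at matched density in identical tubes. Without decanting or resuspending, transfer them to a roller at 33 rpm. Read OD600 from the top of the liquid at intervals for two hours. Multiply each interval's duration by the mean of its two readings and add the products. The smaller this area, the better the pellet has resisted dispersal. Compare areas from at least three independent experiments, and finish each by resuspending fully to check that total densities still agree.

The method rests on limited bacterial evidence, so tune the spin and schedule until control yeast are released gradually. Slower release is consistent with stronger associations, but may also reflect packing or adhesion to the tube. A negative verdict requires the confidence interval for the difference to fit within a previously chosen margin.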